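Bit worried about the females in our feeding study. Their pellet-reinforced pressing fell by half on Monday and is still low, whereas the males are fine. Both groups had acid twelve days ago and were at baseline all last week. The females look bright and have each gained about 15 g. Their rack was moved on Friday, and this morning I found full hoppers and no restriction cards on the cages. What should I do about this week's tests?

Postpone the females' tests and get them back on restriction. They have almost certainly been free-fed since Friday's move, which explains the full hoppers, weight gain and reduced pressing. A delayed acid effect is very unlikely after a week at baseline, and testing now would confound any treatment effect with satiety.

1. Confirm with the animal care staff when the hoppers were filled, and check that the restriction wasn't lifted deliberately by the vet. Look over any other cages that moved with that rack.
2. Replace the cards, empty the hoppers and check the bedding for stashed chow. Resume the usual approved ration, without fasting them or cutting extra to catch up.
3. Weigh them daily and let them return gradually to their target range, allowing for normal growth. Some of the 15 g is gut contents and should go quickly.
4. Keep running daily training sessions without acid or drug, feeding afterward at the usual time. I'd expect pressing to improve within a few days, although stability may take a week or two.
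5. Resume testing when each rat meets your usual stability criterion, or has three consecutive sessions within about 10 to 15% of her previous baseline. Use those sessions as her new baseline.

The males can go ahead if the sexes are analyzed separately. If the sex comparison is central, I'd delay both and keep them training, so that sex isn't confounded with test date or time since the last acid injection. Log the feeding deviation, report it as your facility requires, and flag any female data collected since Friday, repeating affected tests if your protocol allows.

If pressing hasn't improved after a week of verified restriction, check water access, the pellet dispensers and the light cycle at the new location. Call the vet sooner for hunching, abdominal swelling or unexpected weight loss.

For future moves, put a restriction sign on the rack itself and list those cages on the room's feeding sheet.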